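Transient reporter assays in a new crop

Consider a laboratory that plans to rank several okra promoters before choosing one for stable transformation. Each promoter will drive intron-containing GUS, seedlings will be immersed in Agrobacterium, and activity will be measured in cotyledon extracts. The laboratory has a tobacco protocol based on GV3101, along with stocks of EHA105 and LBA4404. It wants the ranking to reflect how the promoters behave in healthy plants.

Most workers would borrow the tobacco strain and then, if readings were low, move to whatever gave the most signal. Both choices can mislead. In cotton cotyledons, strains can differ about tenfold in GUS activity, and the brightest, LBA4404, also induces a wound marker most strongly. Whether okra behaves likewise has to be checked, so signal and stress should be measured together.

Conditions developed for EHA105 in cotton provide a first thing to try. Surface-sterilized, seven-day-old seedlings soak for two hours in degassed half-strength MS (pH 5.8) with 3% sucrose and 165 µM acetosyringone. They receive two minutes of vacuum at 0.7 kg/cm² without bacteria, since including them can be fatal. They are then shaken for five hours at 25 °C and 120 rpm in the same solution containing bacteria at OD600 0.8–1.0 and 0.01% Tween 20. In cotton, this surfactant increases signal without further marker induction, whereas Silwet L-77 increases both. After two washes, seedlings grow on solid half-strength MS with 50 µg/mL each of kanamycin and rifampicin and no cefotaxime, under 16-hour days at 26/20 °C, until day five.

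The strain is chosen as follows:

1. Inoculate the weakest construct and 35S intron-GUS in both EHA105 and LBA4404, with promoterless and mock controls. Use at least three seedlings each, plus spares, and hold density and harvest day constant.
2. Calculate 4-MU per minute per milligram of protein, subtracting each strain's own promoterless value.
3. Measure an okra wound-responsive transcript and a stable reference by qRT-PCR. Induction is 2^(−ΔΔCt), where ΔCt is marker Ct minus reference Ct, and ΔΔCt is inoculated ΔCt minus mock ΔCt.
4. Retain EHA105 if it clears background. Otherwise, adopt LBA4404 if both constructs gain similarly and marker induction is tolerable.
5. If only the okra promoter gains, suggesting infection-driven expression, or if it gains nothing, rank the promoters using EHA105.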